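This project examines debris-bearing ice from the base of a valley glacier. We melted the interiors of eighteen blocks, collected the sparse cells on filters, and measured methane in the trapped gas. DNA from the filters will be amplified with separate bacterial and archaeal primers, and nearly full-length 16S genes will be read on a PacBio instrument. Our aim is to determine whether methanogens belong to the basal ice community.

Any claim of residence will rest on sequenced controls capable of detecting archaea. Methanogens can occur in extraction blanks, yet published contaminant lists derive mainly from bacterial surveys and let them through. Longer reads identify a stray molecule more precisely without revealing where it came from, and methane in the ice would only make it more believable.

1. We will process cutting-room rinse water, field filter blanks, extraction blanks, and no-template reactions with the ice, sequencing them even if no product is visible.

2. Every control will receive both primer pairs. This is the essential requirement, since a bacteria-specific reaction cannot reveal archaeal contamination.

3. Before removing anything, we will tabulate counts and prevalence for each exact methanogen variant. A match in laboratory blanks will suggest entry at the bench, while a match confined to field controls will suggest entry during collection.

4. We will check shared variants against neighboring wells and co-sequenced libraries, because aerosols and barcode errors can move real ice sequences into blanks. Reads assigned to listed genera at below roughly 97% reference identity will be reviewed as potentially misclassified residents.

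5. We will cross-check with SourceTracker, using controls as sources and allowing that its unknown fraction may contain unsampled contaminants. Key variants will be sought again in independent extractions.

6. Variants that recur in ice and are absent from suitable controls will be reported as probable residents. Those similarly represented in controls will be possible contaminants. If the controls are lost, we will sequence reagents from the same lots as a partial remedy and report origin as unresolved.

No abundance threshold will replace these comparisons. Discarding a fraction f of reads inflates all remaining shares by 1/(1 − f), including those of contaminants. The source and usual frequency of methanogens in blanks are not established, so our own controls must show what applies here.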